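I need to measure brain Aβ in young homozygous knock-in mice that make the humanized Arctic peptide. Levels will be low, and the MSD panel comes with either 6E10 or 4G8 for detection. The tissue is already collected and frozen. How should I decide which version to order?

Most people would consult an epitope map and take 6E10, because Arctic falls where 4G8 binds. However, background and accessible peptide forms also govern sensitivity, and 4G8 is reportedly more sensitive in such brains. The evidence is limited, so dilute one pooled extract serially and run both kits. For each peptide, favor the kit that stays quantifiable furthest down the series with good linearity and spike recovery. If you can afford only one, start with 4G8. It may still read low, so use Arctic standards for absolute concentrations.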